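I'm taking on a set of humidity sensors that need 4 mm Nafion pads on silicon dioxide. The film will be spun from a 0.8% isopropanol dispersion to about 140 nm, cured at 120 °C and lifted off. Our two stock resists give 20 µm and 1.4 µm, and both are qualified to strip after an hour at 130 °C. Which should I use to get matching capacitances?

The obvious fear is that curing will bake the resist on for good, but both are rated for a hotter bake than mine.

I'm more interested in the fact that the film has to be divided up while it is drying down from a much greater depth. A boundary that lies under liquid separates nothing. If it stays there until the coating gels, the material on either side probably sets as one.

With solids near 0.3% by volume, my 140 nm implies about 47 µm of liquid. The 1.4 µm resist would be a slight bump at the bottom of that. Pads still tied to the waste film could lose corners or vanish, and I'd get mismatched capacitances that I might put down to the electrodes.

I'll use the 20 µm resist. What little experience there is with Nafion liftoff points to 15–20 µm wells, which leave each pad on its own after evaporation. Ten times the dry film might work, but I can't assume so. I'll try a coupon at 750–1000 rpm for 3–10 seconds with a 20-minute cure, count the intact pads, and measure their thickness. If the deep wells have held too much Nafion, I'll dilute further or spin faster.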